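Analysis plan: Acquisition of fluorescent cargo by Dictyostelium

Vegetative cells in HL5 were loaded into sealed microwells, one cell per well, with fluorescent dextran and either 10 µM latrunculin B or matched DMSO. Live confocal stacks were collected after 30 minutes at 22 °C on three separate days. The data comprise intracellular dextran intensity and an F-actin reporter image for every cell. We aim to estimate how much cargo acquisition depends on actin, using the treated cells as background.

The latrunculin arm will serve as the background as intended. That choice fails when the aim is to remove nanotubes between Dictyostelium cells, because latrunculin promotes those connections and 50 µM cytochalasin D is needed instead. Here each cell is sealed in alone and has no partner to connect to. Its dextran comes from the medium, mainly by macropinocytosis, which latrunculin inhibits.

1. We will exclude dead cells and incomplete stacks, applying identical criteria to both arms.
2. We will confirm drug activity from cell rounding and loss of the continuous actin cortex.
3. We will sum dextran fluorescence within each cell, drawing the boundary just inside the edge to exclude surrounding medium.
4. For each day, actin-dependent uptake will equal mean vehicle intensity minus mean latrunculin intensity. Dividing by mean vehicle intensity and multiplying by 100 will express it as a percentage.
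5. We will present the three daily estimates with their mean and confidence interval, treating the day as the unit of replication.

No additional inhibitor arm is required.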